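Dear student,

A microscopist would naturally take fewer galectin-8 spots to mean fewer damaged membranes, since this protein gathers at ruptures. But in macrophages, mopping up calcium with BAPTA-AM removes the spots and leaves the damage. The marker probably needs escaping calcium to summon it.

A materials chemist might likewise read weaker fluorescence as fewer particles. Yet a PEG-PEI polymer coat greatly dims fluorescein-labelled porous silica, perhaps by trapping acid near the dye. Both researchers have altered the local conditions on which their signal depends. That brings me to your plan.

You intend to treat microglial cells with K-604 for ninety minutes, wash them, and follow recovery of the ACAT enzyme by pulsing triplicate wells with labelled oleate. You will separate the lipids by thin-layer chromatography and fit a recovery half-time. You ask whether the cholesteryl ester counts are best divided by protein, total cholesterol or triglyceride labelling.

Your treatment also changes the neighbourhood where the signal is made, and no whole-sample denominator can correct a local change in yield. Where they had calcium and perhaps acidity, you have cholesterol, which rapidly builds up around inhibited ACAT. Their signals fell, but yours will overshoot vehicle, making your half-time too short. Total cholesterol can stay flat throughout, and neither protein nor triglyceride tracks that pool.

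So change the assay before choosing the denominator. Lyse in buffer with 2.5% CHAPS and 1 M KCl, and put 10 µL into 100 µL of mixed micelles containing 1.8 mM cholesterol, giving every sample the same excess. This won't erase the inhibition by K-604. After five minutes on ice, add labelled oleoyl-CoA for exactly ten minutes at 37°C. Subtract the blank, divide by protein, and fit your half-time to percentages of time-matched vehicle.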